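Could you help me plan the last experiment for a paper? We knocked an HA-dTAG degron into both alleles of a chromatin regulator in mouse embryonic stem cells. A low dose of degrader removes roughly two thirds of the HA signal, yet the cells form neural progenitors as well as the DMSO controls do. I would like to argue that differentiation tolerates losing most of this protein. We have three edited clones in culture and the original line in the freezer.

Thaw the original line, because your argument depends on it. A knock-in can move expression by itself, so your DMSO controls may not represent normal cells. Losing two thirds from a threefold excess would simply restore the usual amount. Nobody can predict the shift at your locus with confidence, and there may be none.

1. Run the original line and all three clones with DMSO and with degrader, on at least three separate occasions.
2. At a matched stage of differentiation, quantify the regulator by targeted mass spectrometry, using peptides shared by the tagged and untagged forms. HA cannot provide this comparison.
3. After normalising, divide the DMSO clone value by the DMSO parent value. Multiply that baseline by the fraction surviving degrader to get the residual relative to wild type. Give intervals for all three.
4. Confirm that degrader does nothing to the parent and that HA reports a similar fractional loss.
5. Score differentiation in every group.

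Claim tolerance only if the residual is well below one and differentiation matches the parent. Even then, the remaining protein may be essential.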